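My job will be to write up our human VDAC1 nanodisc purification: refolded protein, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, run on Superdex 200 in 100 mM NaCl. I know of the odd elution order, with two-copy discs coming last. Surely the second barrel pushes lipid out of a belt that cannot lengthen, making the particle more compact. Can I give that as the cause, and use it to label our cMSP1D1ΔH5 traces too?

No, I can only suggest it. The order itself is solid: here, two-barrel discs trail one-barrel discs. Lipid displacement is unproven, since existing dimers might instead get wrapped with too little lipid. Nor can I carry labels across scaffolds, because cMSP1D1ΔH5 discs run near that trailing peak while mostly holding a single barrel. I will report the order as fact, offer displacement as one possibility, and collect every peak separately so that each label rests on a cryo-EM count of its barrels.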